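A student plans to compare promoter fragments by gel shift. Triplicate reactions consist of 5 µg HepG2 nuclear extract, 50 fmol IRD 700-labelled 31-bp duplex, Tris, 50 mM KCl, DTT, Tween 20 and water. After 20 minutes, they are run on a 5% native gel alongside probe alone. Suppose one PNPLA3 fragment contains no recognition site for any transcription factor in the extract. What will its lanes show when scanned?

The lanes will very probably show shifted signal even though the fragment has no recognition site. Expect a smear, one or more retarded bands and perhaps material stuck in the wells, with less free probe than in the probe-alone lane.

Could proteins bind this probe without recognising its sequence? The dye might contribute a little stickiness, but Tween helps to limit that, and the DNA itself is the much larger target. Nuclear extract is rich in proteins that bind almost any duplex, including HMG proteins and end-binding proteins such as Ku and PARP1. Transcription factors also bind unrelated DNA weakly. This binding is normally suppressed by a large excess of unlabelled competitor, such as poly(dI-dC), and the reaction contains none.

The amounts make that omission decisive. Fifty femtomoles of a 31-bp duplex is about 1 ng of DNA, facing 5 µg of protein. As a rough illustration, if only 1% of that protein bound DNA nonspecifically and averaged 50 kDa, there would be 1 pmol of it, a twentyfold excess over the probe. At 50 mM KCl, the salt is too low to prevent these interactions.

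Triplicates will simply reproduce the background, and the probe-alone lane only marks where free DNA runs. Fragments with and without real sites could therefore look much alike, and a shift would not demonstrate a specific interaction.

The student should add roughly 1 µg of poly(dI-dC) per reaction, titrating around that amount, and incubate it with the extract before adding probe. The fragment without a site should then run mostly as free probe. Any band seen with the other fragments can be called sequence-specific if a roughly 100-fold excess of the same unlabelled duplex removes it while a mutated or unrelated duplex does not.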